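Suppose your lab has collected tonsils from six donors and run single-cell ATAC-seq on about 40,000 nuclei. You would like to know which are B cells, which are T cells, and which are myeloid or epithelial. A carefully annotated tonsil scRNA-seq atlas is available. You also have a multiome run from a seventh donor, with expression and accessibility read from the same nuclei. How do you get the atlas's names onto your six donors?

First, collapse accessibility into one number per gene. Count fragments across the gene body and 2 kb upstream, treating the multiome and your six donors identically, normalization included. We call this gene activity.

You may object that the multiome already links the two assays, so nothing forces us to give up peaks and their enhancers. True, but look at any one nucleus and most peaks read zero. Pooling probably removes more noise than information, and your labels can be more accurate for it.

Now use the multiome as a bridge. Write the atlas labels as plus or minus one, and fit them to normalized RNA by partial least squares. Apply that fit to the multiome RNA and rescale, keeping the scores continuous. Train a second model to predict those scores from multiome gene activity. Run it on your donors, rescale, and let the top score name each nucleus.

The evidence here is narrow, especially for fine subtypes. So annotate some multiome nuclei, hold them out, and see which input misclassifies fewer, averaging across types. That check won't capture donor or batch effects.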